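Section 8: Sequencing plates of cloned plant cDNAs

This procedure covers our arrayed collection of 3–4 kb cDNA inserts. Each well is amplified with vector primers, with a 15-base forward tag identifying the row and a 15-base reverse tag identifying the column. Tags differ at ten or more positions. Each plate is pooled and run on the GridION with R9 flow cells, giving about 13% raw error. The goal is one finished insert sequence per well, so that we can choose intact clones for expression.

Every well shares one tag with its whole row and the other with its whole column, so a single misidentified tag can give a read another valid address. Wide spacing does not prevent this, because noisy tags gain and lose bases and approximate searches can match neighbouring sequence. Step 2 therefore matters most.

1. Leave several scattered wells empty. Reads assigned to their tag combinations reveal sorting errors.
2. Require both tags, allowing two edits in each. Four edits recovers many more reads but can mix wells and make the consensus around ten times less accurate, so a good clone may look mutated. Set primer tolerance separately so that it does not loosen tag matching.
3. Filter by quality and expected length, then count reads per well. Require 30 and plan the run for at least 100, because a handful can identify an insert while leaving errors in it.
4. Retry wells below 30 at three edits. Resequence those still short, since further sequencing adds depth without relaxing assignment.
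5. Cluster each well's reads. Inserts belonging elsewhere on the plate suggest crossover. A mixed colony or off-target product carries the correct tags, so stricter matching will not remove it.
6. Build and polish a consensus from the target reads. Compare a few with independently sequenced clones, both counting and ignoring indels. About 0.1–0.2% error may remain, so confirm chosen clones by Sanger sequencing.
7. Draw repeated subsamples of 10, 30, 100 and 300 reads from well-covered reference clones and rebuild each. The plateau varies between pipelines, so sequence more if error is still falling at your planned depth.
8. Sort the run at several tolerances, and stay below any jump in the share of reads in empty or wrong wells. The starting values have limited support and need rechecking when tags, chemistry or software change. If loosening alters a well-covered consensus, distrust the looser version.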